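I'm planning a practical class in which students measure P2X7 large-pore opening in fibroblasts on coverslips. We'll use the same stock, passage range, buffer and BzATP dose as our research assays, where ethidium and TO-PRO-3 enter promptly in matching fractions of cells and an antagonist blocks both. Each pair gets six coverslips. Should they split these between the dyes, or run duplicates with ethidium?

**Best answer:** Letting a simple sign represent a complete function overstates success if the two can come apart. In fly testes, for instance, the structures that separate sperm can travel normally without wrapping each cell in membrane. With P2X7, unfamiliar cells can admit ethidium while excluding larger dyes, and so be wrongly credited with the large pore.

Your fibroblasts, however, already pass the larger dye under exactly the conditions that the class will use. Their pore is validated, which makes ethidium alone a reasonable readout.

Run the duplicates: two coverslips each for vehicle, BzATP, and BzATP plus antagonist. Have students set the threshold at the vehicle mean plus three standard deviations and report the percentage of attached cells above it.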